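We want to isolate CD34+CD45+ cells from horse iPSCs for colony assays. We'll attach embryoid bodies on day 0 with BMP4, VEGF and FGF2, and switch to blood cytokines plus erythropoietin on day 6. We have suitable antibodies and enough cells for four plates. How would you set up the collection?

Best answer: You're carrying a timed process into another species, and a short-lived response can finish before a borrowed schedule catches it. Mangabey blood cells shut down interferon production sooner than macaque cells, so trapping it late can make them seem unresponsive. Collecting on the human-based day 12 could similarly make your horse line seem incapable of forming progenitors.

That's only a suspicion, but dog iPSCs give grounds for it. On this protocol their double-positive cells appear on days 6–7, with the first round cells, and can vanish by day 9. The cause is unknown. Spend one plate on daily staining over days 5–9, checking attached and floating fractions, and reserve later wells in case horses lag. Pencil in day 7, then harvest whenever double-positive cells per well peak.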